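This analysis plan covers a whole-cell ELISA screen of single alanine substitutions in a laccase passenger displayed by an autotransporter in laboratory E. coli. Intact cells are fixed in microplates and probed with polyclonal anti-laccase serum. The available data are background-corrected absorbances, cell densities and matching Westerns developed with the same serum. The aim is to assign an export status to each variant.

Scoring blank wells with normal bands as export failures could misclassify surface proteins whose altered folds hide their epitopes until denatured. Because this error's frequency is unknown, every such variant will be listed as "not detected by this antibody" and retested. We will blot intact cells shaved with proteinase K, requiring a periplasmic control to survive, and stain for a tag distant from the substitution. Exposure in either assay, preferably both, will establish export. A defect will require no surface tag, no release and digestion only after permeabilization. Conflicts will remain unresolved.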